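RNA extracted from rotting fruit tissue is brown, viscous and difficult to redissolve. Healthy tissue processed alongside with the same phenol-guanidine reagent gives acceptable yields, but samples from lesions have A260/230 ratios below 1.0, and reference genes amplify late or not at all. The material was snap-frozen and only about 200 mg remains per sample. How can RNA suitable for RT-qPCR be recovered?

Switch to a CTAB extraction with lithium chloride precipitation. The symptoms point to pectin and oxidised phenolics, which carry through phenol-guanidine extraction and inhibit the enzymes. Practise on spare rotten fruit, then use 50 mg per sample.

Grind under liquid nitrogen and add 1 mL of buffer at 65 °C containing 2% CTAB, 2% PVP-40, 2 M NaCl, 100 mM Tris at pH 8, 25 mM EDTA and fresh 2% β-mercaptoethanol. Incubate for 10 minutes, then extract twice with chloroform:isoamyl alcohol (24:1). Add LiCl to 2 M, leave overnight at 4 °C and spin cold at full speed for 30 minutes. Wash with 70% ethanol, dry briefly, dissolve in 20 µL and treat with DNase. A plant RNA kit designed for polysaccharide-rich tissue is a quicker alternative for many samples.

Keep the existing extracts, as LiCl reprecipitation or a cleanup column may rescue them. To confirm inhibition, reverse transcribe them neat and diluted tenfold. A delay of much less than 3.3 cycles, or earlier amplification after dilution, indicates inhibitors.

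If clean RNA still amplifies late, check its integrity and run a pathogen reference gene, because rotten tissue may contain little intact host RNA. For partly degraded samples, use random priming and amplicons of about 100 bp, and collect future samples from the lesion margin.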